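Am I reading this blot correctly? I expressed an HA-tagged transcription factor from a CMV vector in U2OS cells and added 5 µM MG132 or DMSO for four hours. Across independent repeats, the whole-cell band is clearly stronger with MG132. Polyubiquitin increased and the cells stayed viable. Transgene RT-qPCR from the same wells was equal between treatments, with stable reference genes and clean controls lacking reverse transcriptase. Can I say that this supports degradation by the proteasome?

Yes, the ordinary reading is right for your experiment.

These blots become misleading when the inhibitor changes how much transcript is available. A long exposure at a high dose can lower mRNA even from CMV, sometimes enough to make the protein fall when you expected it to rise. In other systems, MG132 increases CMV expression and can mimic stabilization.

Your transcript was the same in both treatments, so neither effect explains your band. The polyubiquitin increase shows that the drug worked, and the cells were healthy. There is no reason to redesign the treatment or correct for mRNA.

Quantify unsaturated bands, normalize them to total protein, and divide each MG132 value by its matched DMSO value. Report that ratio and its variation across repeats. You can write that the protein accumulates upon MG132 treatment without a change in its transcript, consistent with proteasomal degradation.

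As usual, confirm with epoxomicin, since MG132 also inhibits some other proteases. Add a chase if you want to report a half-life.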